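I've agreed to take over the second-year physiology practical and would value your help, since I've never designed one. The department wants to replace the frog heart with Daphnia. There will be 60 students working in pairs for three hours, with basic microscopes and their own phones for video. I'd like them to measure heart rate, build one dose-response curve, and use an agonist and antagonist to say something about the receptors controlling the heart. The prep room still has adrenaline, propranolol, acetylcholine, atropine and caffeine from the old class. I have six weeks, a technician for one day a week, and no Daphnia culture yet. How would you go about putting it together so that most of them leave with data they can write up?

Order Daphnia magna now, start two cultures, and book a backup delivery of about 300. Spend weeks two to four piloting, because Daphnia responses often differ from the frog's. Try acetylcholine with atropine and adrenaline with propranolol, made fresh, from 1 µM to 1 mM. Keep whichever pairing works, with caffeine or 1 to 5% ethanol as fallback curves. Rehearse in week five.

Have students restrain animals in cotton fibers on cavity slides and count ten-second clips in slow motion, since rates approach 300 per minute. Lamps should stay off between readings to prevent warming.

Allow 30 minutes for practice, 60 for a baseline and five concentrations, and 60 for control, agonist, antagonist and both, leaving 30 to pool results. Keep your pilot videos for pairs whose animals die.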